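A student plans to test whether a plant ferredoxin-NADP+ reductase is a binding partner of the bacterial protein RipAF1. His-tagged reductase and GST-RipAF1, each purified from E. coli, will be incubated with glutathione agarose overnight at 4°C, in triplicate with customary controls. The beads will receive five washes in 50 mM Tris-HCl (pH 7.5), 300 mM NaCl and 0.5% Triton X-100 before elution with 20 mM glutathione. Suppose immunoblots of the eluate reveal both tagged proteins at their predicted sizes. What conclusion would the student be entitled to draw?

The obvious reading is that the reductase binds RipAF1. Glutathione agarose captures GST-RipAF1, and the His-tagged reductase has no tag for that resin, so its appearance in the eluate suggests that RipAF1 carried it there. Since both proteins were purified, no other plant protein was available to bridge them.

This reading would fail if the reductase had stuck to GST or to the agarose during the overnight incubation. However, five washes in 300 mM salt and 0.5% Triton remove most weakly adsorbed protein, and glutathione elution tends to leave behind material stuck to the beads themselves. More decisively, the customary controls for a pull-down include GST alone on the same beads for the same time. Sticking would put the reductase in that lane too, so it would not pass for binding to RipAF1.

With that routine lane clear and the three replicates agreeing, the obvious reading holds. The student may conclude that the reductase is a binding partner of RipAF1 and that the two interact directly in vitro.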